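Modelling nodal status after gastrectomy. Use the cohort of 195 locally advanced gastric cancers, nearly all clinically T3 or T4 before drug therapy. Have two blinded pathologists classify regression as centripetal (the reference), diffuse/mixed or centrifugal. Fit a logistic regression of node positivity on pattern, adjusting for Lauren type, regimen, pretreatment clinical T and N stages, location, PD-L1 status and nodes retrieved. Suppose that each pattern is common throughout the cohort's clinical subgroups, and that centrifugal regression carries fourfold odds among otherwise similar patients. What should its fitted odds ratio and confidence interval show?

Logistic regression was built for independent binary outcomes, and it relies on having enough events and on the predictor of interest varying among otherwise similar subjects. Your cohort looks suitable on those terms.

Clinical T and N stages are probably correlated, and T varies little, so collinearity is worth considering. However, that mainly makes their own coefficients imprecise. To double the standard error for pattern, the covariates would have to explain about three quarters of its variation, which is implausible when every pattern is common throughout your subgroups.

Fitting roughly a dozen parameters to 195 patients can also push estimates away from one. With both nodal outcomes likely to be common, I would expect inflation of roughly 10% in the log odds ratio, well within sampling error.

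You should therefore see a centrifugal versus centripetal odds ratio in the region of four, with a 95% confidence interval that excludes one. Assuming about 65 patients per pattern, the standard error of the log odds ratio would be roughly 0.4 to 0.45, giving an interval of roughly 1.7 to 9 around an estimate of four. Wide intervals on the staging terms would not undermine that result.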